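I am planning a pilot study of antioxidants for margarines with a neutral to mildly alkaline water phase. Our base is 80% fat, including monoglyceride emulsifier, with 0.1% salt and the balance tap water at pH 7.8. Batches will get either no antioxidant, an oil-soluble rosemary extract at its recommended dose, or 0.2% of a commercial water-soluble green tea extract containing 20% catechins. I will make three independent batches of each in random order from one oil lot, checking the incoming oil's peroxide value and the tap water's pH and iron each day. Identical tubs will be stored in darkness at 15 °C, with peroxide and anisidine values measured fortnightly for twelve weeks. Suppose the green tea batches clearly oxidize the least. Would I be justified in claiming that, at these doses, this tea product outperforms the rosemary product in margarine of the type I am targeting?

A clear win would be hard to blame on chance or handling, since you have independent batches, random order, one oil lot and identical storage. Measuring anisidine alongside peroxide also protects you from mistaking peroxide breakdown for slower oxidation. The doses are unequal in active material, but you are comparing products at stated doses, so that is fair.

Your claim also names a type of margarine, though. Would the tea batches really have a neutral to mildly alkaline water phase? You measure the pH of the tap water before anything is dissolved in it. Because water makes up only about a fifth of the product, 0.2% extract becomes roughly 1% in that phase, or ten grams per liter. Tea extracts are commonly acidic, and four-fifths of yours is unspecified material that may include organic acids. Tap water usually has only a few millimoles of bicarbonate per liter to resist them, and salt adds no buffering. The tea could well pull its water phase below neutral, while the oil-soluble rosemary leaves its own nearly unchanged.

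That shift would matter, because catechins are much more stable in mild acid. Near pH 7.8 they oxidize readily, generating hydrogen peroxide, and with traces of iron they can even promote fat oxidation. The tea might therefore win by creating conditions that suit it, then fail in a margarine that really stays mildly alkaline. All three batches would agree, and your daily water checks would look perfect. I think appreciable acidification is likely, although its size depends on your extract and your water's alkalinity.

As planned, you could say that tea beat rosemary in this recipe, but you could not extend that to your target type. Bring every water phase to the same target pH after all its ingredients have dissolved, and measure the pH of water separated from spare tubs at the start and during storage. If it stays in your range and the tea still wins, you will have earned the claim for these doses and storage conditions.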